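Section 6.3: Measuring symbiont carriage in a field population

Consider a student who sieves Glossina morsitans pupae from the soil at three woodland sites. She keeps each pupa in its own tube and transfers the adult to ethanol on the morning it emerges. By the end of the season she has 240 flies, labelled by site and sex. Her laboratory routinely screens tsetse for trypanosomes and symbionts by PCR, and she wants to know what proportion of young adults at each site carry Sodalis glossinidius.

The usual approach is to extract the whole fly, and its weakness is that PCR also detects whatever the fly has swallowed. This matters in trypanosome surveys of trapped adults. Preliminary evidence suggests that parasite DNA from a meal persists for up to eight days in the abdomen but only a day in the head. Such surveys should therefore use the head and proboscis, which yield Sodalis, T. vivax, T. congolense and even T. brucei.

These flies, however, were preserved at emergence and never took a blood meal. They contain no meal residue, and their Sodalis is inherited. Whole-fly extraction is the right choice, since it samples every tissue the symbiont occupies.

The student should dry off the ethanol, freeze and crush each fly, and purify the DNA on a column. She should amplify the chromosomal haemolysin gene alongside extraction blanks, test negatives with a tsetse PCR and sequence a few positives. Conventional PCR misses sparse Sodalis, so apparent absence needs checking by qPCR. She can then report each site's proportion with a binomial confidence interval.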